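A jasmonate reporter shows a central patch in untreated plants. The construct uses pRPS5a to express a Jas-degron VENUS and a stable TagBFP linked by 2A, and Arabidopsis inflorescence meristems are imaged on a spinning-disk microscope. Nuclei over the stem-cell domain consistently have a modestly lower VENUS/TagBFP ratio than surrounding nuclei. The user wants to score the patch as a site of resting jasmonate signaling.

The reporter backbone may account for some or all of the patch. In this tissue, pRPS5a-driven VENUS-2A-TagBFP gives a reduced central ratio without any degron. Switching hormones or microscopes cannot be assumed to remove it.

To diagnose the problem, acquire a matching degron-free line with the same exposures, and analyze the same single cell layer. Confirm that jasmonate lowers only the sensor's ratio. Align the control meristems, normalize each to its peripheral median, and average matched positions into a baseline map.

To decide whether any signal remains, obtain each plant's raw center/periphery ratio and divide the sensor average by the control average. Resample plants from both lines for a bootstrap interval. Score the patch as signaling only when this quotient is clearly less than one.

To adjust the image, divide sensor ratios by the local baseline and show both maps. This adjustment has not been validated and presumes a shared multiplicative bias. If no control exists, record the patch as a low ratio of undetermined cause.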